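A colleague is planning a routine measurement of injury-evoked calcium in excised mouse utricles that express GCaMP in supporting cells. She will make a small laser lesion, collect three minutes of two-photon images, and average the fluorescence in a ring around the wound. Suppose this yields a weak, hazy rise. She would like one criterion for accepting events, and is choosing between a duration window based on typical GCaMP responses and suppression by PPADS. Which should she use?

Neither establishes calcium. In excised mouse cochlea, indicator-free tissue can brighten after damage for about as long as averaged GCaMP responses, and PPADS can reduce intrinsic activity outside the immediate response. The utricle may behave similarly, so she should check. She should lesion several sites in utricles from about three age-matched, indicator-free mice, keep her settings and ring analysis, and compare raw fluorescence changes with GCaMP tissue. Negligible brightening lets her proceed. If it is appreciable, she should add indicator-free tissue to every condition and accept only the clear excess in verified expressing cells.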